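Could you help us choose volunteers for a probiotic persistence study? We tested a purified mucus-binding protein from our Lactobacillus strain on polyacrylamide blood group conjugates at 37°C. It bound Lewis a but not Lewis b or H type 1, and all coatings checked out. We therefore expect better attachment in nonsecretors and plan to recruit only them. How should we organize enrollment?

Hold enrollment, because excluding secretors rests on two unresolved negatives. Well-coated glycans can fail on one carrier yet bind on another. First run all three as both human serum albumin and polyacrylamide conjugates, with carrier-only controls, at 37°C and 4°C. Also test phenotyped secretor and nonsecretor saliva. If Lewis b or H type 1 binds specifically and reproducibly in any condition, or secretor saliva contradicts your pattern, recruit both groups. Consider restricting enrollment only if those glycans stay negative throughout, the controls work and the saliva supports your prediction.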